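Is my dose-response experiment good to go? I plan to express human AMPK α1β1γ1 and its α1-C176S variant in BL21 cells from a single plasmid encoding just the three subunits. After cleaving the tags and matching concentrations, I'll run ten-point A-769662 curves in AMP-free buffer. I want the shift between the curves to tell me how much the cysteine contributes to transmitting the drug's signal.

Best answer: Not yet. You're treating everything a mutation does as a measure of one function. If the altered part also helps prepare the protein for that function, two defects stack up and you report their sum. People studying 14-3-3 proteins meet this when they truncate a binding motif: it also gets phosphorylated less, so cell assays make the affinity loss look far worse than it is.

Your proteins will also differ before the assay starts. Wild-type comes out of E. coli with roughly 60% of β1-Ser108 autophosphorylated, whereas C176S has none detectable. You couldn't guess that from the design, and the explanation is unproven. Since pSer108 stabilises the A-769662 pocket, expect a weak mutant curve that overstates the cysteine's role in transmission.

The mutant is still activatable, so a fair comparison is possible. Blot both for pSer108 and total β1, since your wild-type occupancy may differ. Then incubate both with CaMKK2 and MgATP, sampling until pThr172 and pSer108 plateau. Check occupancy by mass spectrometry if you can, because the substitution might affect the pThr172 antibody. Run your curves on those matched preparations.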